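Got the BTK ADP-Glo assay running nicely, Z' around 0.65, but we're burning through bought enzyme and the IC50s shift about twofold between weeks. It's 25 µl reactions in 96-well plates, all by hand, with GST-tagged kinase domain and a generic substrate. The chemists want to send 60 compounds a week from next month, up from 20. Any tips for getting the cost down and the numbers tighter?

Move to white, low-volume 384-well plates, using a 5 µl reaction, 5 µl ADP-Glo reagent and 10 µl detection reagent. That cuts enzyme and kit use fivefold per well, so 60 compounds should consume less than 20 do now. Twofold drift is fairly normal, but you can tighten it.

1. Get a 16-channel electronic pipette, seal and spin the plates, and confirm Z' stays above 0.5 before next month. Use 10 µl reactions if 5 µl proves noisy.

2. Buy one enzyme lot at a bulk price and keep single-use aliquots at -80 °C. Dilute just before use with 0.1 mg/ml BSA, 0.01% Brij-35 and fresh DTT.

3. Titrate the enzyme to about 10% ATP conversion, with ATP near its Km from one aliquoted, ultrapure stock.

4. Fix the temperature and timing, say 30 minutes of preincubation and 60 of reaction. This matters most for covalent BTK inhibitors, whose IC50s fall with time.

5. Make ten-point, threefold dilutions in DMSO, keeping final DMSO at 1% throughout. In duplicate, 60 compounds fit on four plates with controls.

6. Run a reversible reference inhibitor on every plate. If it drifts with everything else, check enzyme, ATP and timing. If individual compounds wander, check their stocks and solubility.

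Making your own BTK usually means insect cells, so I'd only consider it for a long campaign.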